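When a signal fades, has the process behind it stopped? Cells arrested by chemotherapy are commonly identified with a stain that depends on a lysosomal enzyme. A day of the inhibitor bafilomycin can leave them almost unstained a week later, though they still look senescent, probably because the enzyme remains disrupted. Any treatment that reaches the machinery making a signal can counterfeit a biological change.

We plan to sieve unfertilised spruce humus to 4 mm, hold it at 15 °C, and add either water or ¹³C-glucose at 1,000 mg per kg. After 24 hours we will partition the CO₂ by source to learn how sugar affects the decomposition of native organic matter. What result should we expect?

Here too the treatment touches the signal's source. Decomposition corresponds to senescence, native CO₂ to the stain, and glucose to the inhibitor. Nothing need be damaged, however: microbes probably switch to respiring sugar while still dismantling humus for nitrogen. Native CO₂ may fall by as much as a third, inviting the conclusion that decomposition slowed.

Gross nitrogen mineralisation can meanwhile rise severalfold, so CO₂ alone may give the wrong direction. Measure both fluxes.

1. Match every gas jar, including controls, with three extraction jars at equal moisture.
2. Give these the same treatment plus well-mixed ¹⁵NH₄Cl (99 atom%, 3 mg N per kg).
3. Extract with 1 M KCl at 0, 4 and 24 hours, and calculate gross mineralisation from ammonium amount and ¹⁵N dilution.
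4. Report each flux as amended minus control. If respiration falls while mineralisation rises, report decoupling, and do not claim slower decomposition.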